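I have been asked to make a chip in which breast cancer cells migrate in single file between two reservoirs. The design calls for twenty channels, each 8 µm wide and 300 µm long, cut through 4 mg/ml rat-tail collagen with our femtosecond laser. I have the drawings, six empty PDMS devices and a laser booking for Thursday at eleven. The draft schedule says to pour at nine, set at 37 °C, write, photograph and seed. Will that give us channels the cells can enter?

The pouring has to move to Wednesday morning. At this width the laser works by cavitation, so a bubble pushes the collagen aside and the gel must then hold the opening unaided. Freshly set collagen closes as the bubble collapses, probably because its network is still too weak. My photograph could hide this, since gas can linger for two hours.

I will treat the glass and PDMS with aminosilane and then glutaraldehyde, cast and set the collagen, and keep it hydrated for about 24 hours before writing. The support for that interval is only qualitative and the minimum is unknown, so I would have to test several gel ages before shortening it.

On Thursday, one of the day-old devices can serve for calibration. I will vary power and scan speed at the working depth to get lumens near 8 µm, then write the rest. Once the bubbles have gone, I will measure cross-sections by confocal reflectance and perfuse 0.5 µm fluorescent beads. Seeding comes last, because cells would block the beads.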